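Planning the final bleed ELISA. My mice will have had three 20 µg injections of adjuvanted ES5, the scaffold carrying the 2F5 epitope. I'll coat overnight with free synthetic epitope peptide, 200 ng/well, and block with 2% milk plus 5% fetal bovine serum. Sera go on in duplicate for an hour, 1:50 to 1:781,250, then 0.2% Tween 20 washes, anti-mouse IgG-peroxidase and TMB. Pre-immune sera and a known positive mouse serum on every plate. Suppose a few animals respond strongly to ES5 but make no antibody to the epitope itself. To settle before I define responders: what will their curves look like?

If an animal lacking epitope antibodies were wrongly scored as a responder while both controls behaved, the cause would have to be something induced by immunisation that binds elsewhere in the well. Pre-immune serum cannot reveal that, and the positive serum shows only that the assay can detect binding.

One route is material shared between immunogen and plate. Antibodies against the ES5 scaffold may be abundant, but a free synthetic peptide offers them no scaffold, carrier protein or expression-host contaminants to recognise. A shared tag or linker could give a convincing false titration, but none is described, and comparing the two sequences settles the matter. Antibodies against the bovine blocking proteins would require meaningful bovine contamination of the injections, which is unlikely with purified ES5.

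The other route is nonspecific adsorption of IgG, which may be somewhat more abundant after three adjuvanted doses than before immunisation. Milk, fetal bovine serum and 0.2% Tween washes should suppress most of this. What remains might lift the 1:50 well and perhaps the 1:250 well, but weak sticking fades quickly on dilution. Mimicking a substantial response would require signal persisting to dilutions in the thousands, which is improbable under these conditions. A blocked, peptide-free well would resolve any borderline serum.

These animals should therefore give essentially flat curves at background, overlapping the pre-immune curves from 1:50 to 1:781,250, with at most a small lift at the most concentrated end. Their strong response to ES5 will be invisible on this plate, while the positive serum should titrate normally. Responders can reasonably be defined by a dilution-dependent signal above a preset pre-immune cutoff, such as the mean plus three standard deviations, at two or more consecutive dilutions. Animals that never cross the cutoff should be reported as having a peptide titre below 50.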